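Any microscopist would assume that if a receptor travels to a compartment, you can photograph it there. But the IL-10 receptor hardly shows up in compartments marked by the autophagy protein LC3 until you slow trafficking and degradation with a drug. Probably it just passes through too fast.

Now take ParB, a bacterial protein that closes around DNA. Look for closed molecules in normal cells and you find almost none, probably because they spring open again. Stop the reopening and you find plenty, even off the chromosome. In both cases, a snapshot favours whatever dawdles.

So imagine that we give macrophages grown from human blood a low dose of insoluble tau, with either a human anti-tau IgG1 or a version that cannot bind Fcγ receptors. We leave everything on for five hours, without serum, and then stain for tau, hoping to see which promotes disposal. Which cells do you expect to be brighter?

Tau sent briskly to lysosomes would resemble that receptor, gone before we take the picture. Tau that enters and stalls would resemble the locked clamp. So the disabled antibody could look the better one.

In primary mouse microglia, it does. Working IgG1 can cut staining by about half, while disabling receptor binding gives twice the control level, probably through poor clearance. For human macrophages, treat that as a suspicion. And don't expect the microscopist's drug to give you pure uptake, because it may block digestion only partly and can itself alter trafficking.

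Instead, run both antibodies against an isotype control at 0.01–10 µg/ml, and measure tau in the medium too. If the working antibody dims the cells while tau leaves the medium at least as fast, and the disabled one restores staining, score your antibodies by how much they lower cellular tau.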